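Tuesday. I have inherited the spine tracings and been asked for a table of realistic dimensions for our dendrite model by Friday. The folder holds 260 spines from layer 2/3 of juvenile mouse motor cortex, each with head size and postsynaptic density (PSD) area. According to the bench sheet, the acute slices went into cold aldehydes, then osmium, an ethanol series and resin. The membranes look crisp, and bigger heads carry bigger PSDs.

These numbers come from tissue that was fixed and dehydrated, during which watery heads can lose nearly half their volume while PSDs stay the same size. Their correlation therefore doesn't justify one shared multiplier, which would oversize my synapses.

I'll give each column its own factor: 1.22 for head diameter, 1.81 for head volume and 1 for PSD area. Not every lab sees this shrinkage, so I'll mark the table provisional and request fixed and high-pressure-frozen slices from the same mice, then compare heads and PSDs separately.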